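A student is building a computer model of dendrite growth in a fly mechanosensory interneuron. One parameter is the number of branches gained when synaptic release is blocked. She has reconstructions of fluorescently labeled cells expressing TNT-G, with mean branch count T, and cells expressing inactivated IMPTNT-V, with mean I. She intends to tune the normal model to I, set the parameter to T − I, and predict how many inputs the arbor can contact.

**Question 1. Which assumption could distort her predictions?**

She treats IMPTNT-V cells as unperturbed. The construct can itself modify branching slightly and might still be partly active. Her simulated normal arbor could therefore already contain some of the response, leaving the fitted gain too small.

**Question 2. What should she collect and calculate before fitting?**

She needs cells expressing the reporter alone, reared beside both toxin groups with the same driver and background. Their mean, R, anchors the normal model. She should obtain confidence intervals for the whole gain (T − R), the control's displacement (I − R), and the extra gain from active toxin (T − I).

**Question 3. Suppose I lay one fifth of the way from R to T. What would follow?**

Since T − I = (T − R) − (I − R), her original parameter would capture only four fifths of the whole gain. She should run the model with both values, because the displacement could be residual activity or a nonspecific effect. She cannot borrow a fraction from another neuron, as the phenomenon has barely been characterized.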